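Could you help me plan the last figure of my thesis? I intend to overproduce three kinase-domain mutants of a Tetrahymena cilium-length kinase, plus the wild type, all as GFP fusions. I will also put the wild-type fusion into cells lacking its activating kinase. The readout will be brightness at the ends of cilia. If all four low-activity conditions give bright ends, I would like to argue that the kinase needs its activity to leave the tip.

Add a second fluorescent protein before you make that argument. Tip accumulation does recur across kinase-domain mutants and in cells without the activator, but those conditions all share GFP, so their agreement cannot test its role. At least one weakened kinase of this kind loses tip enrichment when fused to mCherry, while the active enzyme looks alike with both.

1. Rebuild the wild type and the mutant central to your argument with mCherry, using the same promoter, linker, terminus and strain.
2. Assay the new wild-type fusion to make sure it still works.
3. Image both pairs side by side at comparable expression, and trace intensity from base to tip.
4. Ask separately whether the mutant spreads into the shaft and whether it peaks at the end. Spreading can survive when the peak does not.

A peak with both labels makes tip exit worth investigating, though overproduction may still matter. A GFP-only peak is tag-dependent, which does not prove it false. In that case, try antibody staining of similarly expressed untagged mutant, with antigen-free controls, and build the figure around the features that survive.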